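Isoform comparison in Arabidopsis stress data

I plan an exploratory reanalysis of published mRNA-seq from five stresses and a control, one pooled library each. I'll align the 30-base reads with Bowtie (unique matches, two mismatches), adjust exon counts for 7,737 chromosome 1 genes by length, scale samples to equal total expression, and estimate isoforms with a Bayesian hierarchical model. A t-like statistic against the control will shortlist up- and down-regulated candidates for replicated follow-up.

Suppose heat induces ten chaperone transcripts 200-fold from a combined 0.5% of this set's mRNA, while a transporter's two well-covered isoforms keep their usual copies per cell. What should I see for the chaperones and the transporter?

Sequencing measures each transcript's share of a library, so scaling to equal totals preserves per-cell changes only if total mRNA from these genes stays roughly constant. The concern is whether ten transcripts can upset that.

Let the control contain 100 units, with 0.5 from the chaperones and 99.5 from everything else. Heat raises the chaperones to 100 units. If the rest is unchanged, the total becomes 199.5, and equalizing totals multiplies every heat value by almost exactly one half. Good coverage cannot remove this bias. It narrows the uncertainty around the shifted value, making a large t-like statistic more likely.

The chaperones should therefore appear about 100-fold induced, and both transporter isoforms should appear about twofold down, with their ratio to each other preserved. The transporter will probably enter the down-regulated shortlist falsely, along with many other unchanged, well-covered genes. Normalizing instead with a median-of-ratios or trimmed-mean method, and checking that most log ratios centre on zero, should restore about 200-fold for the chaperones and no change for the transporter, provided most genes really are stable.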